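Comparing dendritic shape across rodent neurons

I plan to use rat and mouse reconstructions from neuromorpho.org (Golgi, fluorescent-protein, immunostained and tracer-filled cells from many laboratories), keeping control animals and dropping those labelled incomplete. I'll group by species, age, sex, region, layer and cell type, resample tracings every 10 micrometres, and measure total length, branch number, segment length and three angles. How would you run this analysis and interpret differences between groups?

The obvious reading is that a difference between matched groups reflects species, age, sex or location. That requires the groups to have been measured comparably.

Here, staining method could undo it. Golgi tracings often come from thin sections that cut off distal branches, immunostaining may miss fine processes, and tracer fills often recover more of the arbor. Tissue shrinkage also distorts lengths and angles. These effects can rival the biological differences, and they will not average out, because each laboratory tends to contribute one method and a few cell types. Neither resampling nor dropping cells labelled incomplete restores unseen branches.

I would first cross-tabulate groups against method and laboratory, then compare methods within otherwise matched groups. Make biological comparisons within a method, using mixed models with laboratory and, where recorded, animal as random effects. Expect total length and branch number to be especially sensitive.

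Differences that persist within a method and recur across laboratories can be read as biological. Where group and method coincide completely, these data cannot separate them.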